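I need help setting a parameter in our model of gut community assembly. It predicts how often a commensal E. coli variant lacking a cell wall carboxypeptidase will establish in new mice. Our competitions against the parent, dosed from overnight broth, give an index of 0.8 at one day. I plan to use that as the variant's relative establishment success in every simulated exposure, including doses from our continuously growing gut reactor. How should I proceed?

Repeat the competition with both strains in exponential phase, alongside a fresh stationary-phase group, before fixing that parameter. Cell wall mutants can appear normal after a night in broth while being badly shaped during growth. They may encounter bile in whichever state you supplied, so later division in the mouse need not reveal the weakness. Your 0.8 could overstate establishment from growing sources by an order of magnitude or more.

Choose harvest times from separate growth curves, look at the cells you actually dose, and keep handling and plated doses equal. Each mouse's index is its recovered variant-to-parent ratio divided by its inoculum's plated ratio. Test the difference between groups on the log scale. Run those inocula in broth too, so that a general growth cost is not counted twice in your model.

If the groups differ, give the model a separate geometric mean for each phase. Check reactor-grown cells directly, since medium can alter severity. This behavior is only thinly documented, and if your groups agree, one value is reasonable for that host and time point.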